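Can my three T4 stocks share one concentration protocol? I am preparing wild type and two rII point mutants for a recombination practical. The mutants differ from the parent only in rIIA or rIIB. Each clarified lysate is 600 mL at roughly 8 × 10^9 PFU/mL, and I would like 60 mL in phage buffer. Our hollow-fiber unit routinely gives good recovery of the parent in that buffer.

Best answer: Yes, use the same protocol. Pumped filtration is a particular concern for T4 that lacks both the vertex protein gp24 and the decoration protein Hoc. That combination can lose infectivity despite being retained, so it goes through size exclusion unless a pilot supports pumping. Your mutations are confined to rII, which leaves the head identical to the parent's. Run all three at your established settings, cleaning between strains, and plan on the usual yield. Titer the finished stocks as you normally would before class.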